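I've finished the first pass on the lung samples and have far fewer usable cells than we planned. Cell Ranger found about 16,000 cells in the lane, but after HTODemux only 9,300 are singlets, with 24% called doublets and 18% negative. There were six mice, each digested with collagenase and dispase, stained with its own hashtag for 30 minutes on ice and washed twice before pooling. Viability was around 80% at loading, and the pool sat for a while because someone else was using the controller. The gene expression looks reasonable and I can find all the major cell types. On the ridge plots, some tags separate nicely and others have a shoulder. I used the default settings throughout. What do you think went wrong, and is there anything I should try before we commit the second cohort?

My best bet is tag background, with damaged cells and free antibody spreading signal while the pool sat. Default thresholds handle those shoulders badly. At 16,000 cells, expect about 11% cross-sample doublets on Next GEM, or half that on GEM-X, so many of yours are probably recoverable. Weak staining could explain the negatives, since mouse hashtags target CD45 and MHC class I, which can be scarce on epithelium and stroma, especially after digestion.

Plot tags pairwise, then compare RNA counts and cell types across calls. Doublets with one dominant tag and ordinary counts suggest background, while two strong tags and high counts suggest real pairs or clumps. Healthy negatives concentrated in particular lineages indicate poor staining, and those with few genes are probably debris.

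Remove the debris, rerun with deMULTIplex2, demuxmix or per-tag manual thresholds, and cross-check with scDblFinder and the expected doublet rate. Raising positive.quantile alone tends to trade doublets for negatives. If you have thousands of tag counts per cell, also try downsampling, since depth itself can make HTODemux overcall doublets, though this is less certain with antibody tags.

For cohort two, use Fc block, titrate the tags, wash three times and aim for over 90% viability. Book the controller, keep samples separate on ice, then pool and strain just before loading. First test a spare digest by flow with the same antibody clones. If a lineage you need stains poorly, switch to lipid tags or separate lanes.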